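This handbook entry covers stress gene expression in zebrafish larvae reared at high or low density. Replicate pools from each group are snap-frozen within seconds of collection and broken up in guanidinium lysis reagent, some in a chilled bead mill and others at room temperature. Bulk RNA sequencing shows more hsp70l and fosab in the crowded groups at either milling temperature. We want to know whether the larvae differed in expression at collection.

Preparation can induce transcripts only while cells remain alive and able to transcribe. That condition holds during enzymatic digestion of live tissue, even on ice, where agreement between temperatures proves little and 4-thiouridine labeling with an intact control is useful. These larvae were frozen at once and lysed in denaturant, so the ordinary analysis applies.

1. Check RNA integrity and library quality, because degradation can distort counts even when transcription has stopped.
2. Retain samples from both milling temperatures, because neither allowed the cells to mount a response. Adding a metabolic label to the lysate would reveal nothing.
3. Normalize the counts and test for differential expression by density, treating independently reared groups as replicates, since larvae sharing a dish also share its conditions. Include milling temperature as a batch term to absorb extraction differences.
4. Report fold changes with adjusted p-values, because many genes were tested. Interpret well-supported increases in hsp70l and fosab as differences present in the larvae at collection.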